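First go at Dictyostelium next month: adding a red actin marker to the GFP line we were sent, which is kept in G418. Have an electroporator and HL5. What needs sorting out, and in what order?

Sort out the marker first, since G418 is taken. I'd use Lifeact-mCherry on an extrachromosomal hygromycin vector. Blasticidin also works, unless the line carries it from a knockout.

Next, grow the cells in HL5 at 22°C, confirm GFP and freeze stocks. Test hygromycin at 25 to 100 µg/mL on them; 50 is typical.

Wash 5 million log-phase cells in ice-cold H50 buffer and resuspend in 100 µL with 5 µg plasmid. In a 1 mm cuvette, pulse twice at 0.85 kV and 25 µF, five seconds apart. Include a no-DNA control.

Recover overnight in HL5, then add hygromycin and your usual G418, changing medium every three days. Expect colonies in one to two weeks. Image moderate expressers in phosphate buffer, because HL5 fluoresces and excess Lifeact disturbs actin.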